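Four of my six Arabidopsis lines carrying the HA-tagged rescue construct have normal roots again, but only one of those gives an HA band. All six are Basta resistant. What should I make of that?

Most likely all four lines are rescued, and three make too little protein for your blot to detect. Expression varies widely between T-DNA insertions, and many proteins work at very low levels. Basta resistance only shows that the marker is active, so the two unrescued lines probably have a silent or truncated copy of your gene.

I would consider these explanations, in this order:

1. The protein is scarce or diluted by other tissues, especially if you used the native promoter. Blot roots or root tips from about 50 to 100 week-old seedlings, extracted directly in SDS buffer, with your positive line and untransformed plants as controls. If that is blank, concentrate the protein by anti-HA immunoprecipitation. For a membrane protein, avoid boiling, which can aggregate it.

2. The tag is being cleaved off, leaving a functional protein, and only the strongest line retains enough HA to see. Suspect this if the tag adjoins a signal peptide or another processed end. An antibody to the protein itself would help, and the fix is to move the tag.

3. The three lines aren't homozygous mutants. Stray seed or outcrossing could give normal roots regardless of the transgene. Genotype them with primers that distinguish the endogenous locus from the construct, and drop any carrying a wild-type allele.

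Do the genotyping first because it takes only a day. Then sow segregating T2 seed on vertical plates without Basta, score the roots, and test individual seedlings for the transgene by PCR. With one insertion, about a quarter should have mutant roots, and these should be the ones lacking the construct. That establishes rescue even without a band. Transgene-specific RT-qPCR on all six lines is a useful fallback if the protein stays undetectable.

Take two or three confirmed lines to homozygosity. Use the HA-positive one for biochemistry, but check key findings in a weaker line, since the one you can see may be overexpressing.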